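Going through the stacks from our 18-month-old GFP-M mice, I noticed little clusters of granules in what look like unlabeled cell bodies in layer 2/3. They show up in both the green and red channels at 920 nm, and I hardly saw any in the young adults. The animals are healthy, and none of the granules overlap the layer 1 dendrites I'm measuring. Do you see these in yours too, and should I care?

That sounds like lipofuscin, which is expected in 18-month-old cortex and shouldn't affect your measurements. It's undegradable material that accumulates in the lysosomes of neurons and microglia with age. It excites readily at 920 nm and emits broadly, which explains why you see it in both channels, in cells without GFP, and hardly at all in young adults.

Since it doesn't overlap your dendrites, there's no reason to exclude animals or change your settings. A few habits will keep it from becoming a nuisance:

- Keep recording the red channel. An occasional granule in layer 1 can sit beside a dendrite and resemble a spine head, but a real spine will have the same green to red ratio as its parent shaft, while lipofuscin will be much redder.
- Score from individual planes, because maximum projections can superimpose a granule on a dendrite at a different depth.
- If you use automated detection, mask the red-positive objects first and check a few stacks by eye. Any false positives would fall mostly in the old group and could resemble an age effect.
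- If you measure spine brightness, put your background regions in patches without granules so you don't subtract too much.

The one easily missed consequence is that the granules give away the animal's age. If you're comparing old and young mice blind, have someone crop the stacks around each dendrite before scoring.

Should you ever need confirmation for a paper, image an aged GFP-negative mouse or an unstained section from one, where you should see the same granules. They also survive fixation, so if you plan immunostaining on these brains, allow for a quenching step with Sudan Black B or TrueBlack, testing first how much it dims your GFP.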